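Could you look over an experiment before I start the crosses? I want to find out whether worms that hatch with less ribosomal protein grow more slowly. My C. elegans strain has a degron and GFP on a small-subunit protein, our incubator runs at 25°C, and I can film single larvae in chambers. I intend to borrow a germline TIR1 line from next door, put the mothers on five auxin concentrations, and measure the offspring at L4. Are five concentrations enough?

Ask which promoter that line carries before planning any concentrations. A *gld-1p* driver can leave hatchling ribosomal protein untouched even at 1 mM, so all five doses could be blank. Get *sun-1p::TIR1*, which is active in the germline and early embryo, and make it and your tag homozygous.

Grow mothers without auxin until L4, then transfer them to 250 µM IAA for 24 hours. Leave some of the same strain untreated, as the tag itself makes worms slightly smaller. Load 1.5- to 2-fold embryos singly into auxin-free chambers with plenty of food, and film at 10-minute intervals.

Your first readout is background-subtracted GFP per body area at hatching. Expect only about a tenth less than in controls, and adjust the dose toward a 10-15% drop. The driver advice comes from RPS-26 alone, so this check matters for your protein.

Also move your growth measurement forward. Fit the slope of log volume between about 2.5 and 6 hours after hatching. Larvae largely recover during L1, and an L4 endpoint could miss the effect.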